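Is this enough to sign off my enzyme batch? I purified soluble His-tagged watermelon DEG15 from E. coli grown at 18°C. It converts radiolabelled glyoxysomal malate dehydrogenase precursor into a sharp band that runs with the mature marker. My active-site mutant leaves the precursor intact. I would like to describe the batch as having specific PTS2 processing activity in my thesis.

So far you have shown proteolytic activity. That precursor has an unusually vulnerable junction, which even unrelated proteases cut correctly. DEG15 behaving as a general protease would give exactly your result, including the negative mutant lane.

Make radiolabelled thiolase and glyoxysomal citrate synthase precursors and clear them at 50,000 × g for 20 minutes. Combine 10 µL of each substrate separately with 10 µL of fresh, gel-checked enzyme. Incubate at 30°C for three hours and overnight, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Run mature markers and buffer-only and mutant controls.

Sign off only if both substrates give discrete mature products missing from those controls. Suppression by chelators is supporting evidence. These conditions are not proven to support native processing, so check them with plant-derived dimer if you can.

Be prepared for soluble bacterial enzyme to fail even with calcium and calmodulin, although experience is limited to one expression system. If yours does, keep the standard and test the construct by complementing a deg15 knockout plant.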